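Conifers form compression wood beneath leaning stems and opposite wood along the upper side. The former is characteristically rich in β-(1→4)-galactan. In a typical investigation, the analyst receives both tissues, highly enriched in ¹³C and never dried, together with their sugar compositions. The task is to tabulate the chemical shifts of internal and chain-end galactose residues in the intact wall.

Most analysts begin with mobility-selective INADEQUATE. It yields only partial assignments, because this galactan is relatively immobile and disordered even in undried tissue. Instead, acquire matching cross-polarisation proton-driven spin diffusion spectra of both woods with 30 ms mixing, which largely confines correlations to single residues. Extract the galactose C4 slices at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues. Normalise to cellulose, then subtract opposite wood from compression wood to suppress overlapping signals. Each difference supplies one residue's shifts, although it does not measure abundance.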